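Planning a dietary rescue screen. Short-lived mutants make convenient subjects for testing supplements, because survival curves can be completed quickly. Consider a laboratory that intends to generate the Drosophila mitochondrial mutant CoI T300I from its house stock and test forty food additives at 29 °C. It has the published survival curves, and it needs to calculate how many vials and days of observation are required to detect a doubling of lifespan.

The calculation depends on untreated flies dying within five days, and that depends on a second mitochondrial gene. T300I is lethal with the otherwise harmless CoIII leucine 109. The proline in most stocks, including the w1118 examined, rescues it, leaving additives nothing to correct. Before borrowing the published baseline, compare candidate donors' mtDNA coding regions with the original mutant's. Choose the closest match with homoplasmic leucine, and transmit it through females. Confirm both sites in the new line, run a small survival pilot beside the donor, and size the screen from that pilot.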